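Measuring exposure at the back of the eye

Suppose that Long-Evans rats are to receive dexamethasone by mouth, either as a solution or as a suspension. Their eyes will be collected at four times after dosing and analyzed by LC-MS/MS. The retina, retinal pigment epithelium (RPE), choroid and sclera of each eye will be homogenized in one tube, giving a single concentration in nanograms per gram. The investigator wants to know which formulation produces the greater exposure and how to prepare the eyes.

Ordinary fresh dissection is the right preparation. Special handling becomes necessary when the retina of a pigmented eye must be assayed apart from the RPE-choroid. A drug that binds melanin can be so concentrated in the dark layer that a few adhering fragments inflate the retinal result. For that purpose, the eye is first fixed for 90 minutes in 10% neutral buffered formalin, after which the retina lifts away almost free of pigment.

Here, all the posterior layers share a tube. Pigment that moves from one to another stays in the sample and cannot alter the total. Fixation would therefore gain nothing, and it would have a price, since posterior dexamethasone reads roughly 30% lower in fixed pigmented rat eyes.

Open each eye fresh, and remove the anterior tissues, lens and vitreous. Weigh the remaining cup, homogenize it whole, and extract it for assay. Then compare the two formulations by the areas under their concentration-time curves.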